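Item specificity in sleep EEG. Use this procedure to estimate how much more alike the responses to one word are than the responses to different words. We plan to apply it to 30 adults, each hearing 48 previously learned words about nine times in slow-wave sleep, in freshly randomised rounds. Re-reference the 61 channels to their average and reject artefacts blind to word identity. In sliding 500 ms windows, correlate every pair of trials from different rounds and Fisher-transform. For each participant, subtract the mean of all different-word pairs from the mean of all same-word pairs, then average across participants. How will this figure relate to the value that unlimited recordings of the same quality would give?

The figure should estimate the unlimited-recording value without systematic inflation or shrinkage. It is a difference between two means, and averaging fewer pairs makes a mean noisier without shifting its expectation. Nine presentations give up to 36 same-word pairs per word, or roughly 1,700 per participant. The much larger number of different-word pairs simply makes that mean more precise.

This could fail if same-word pairs were systematically closer in time than different-word pairs, since slow changes in sleep state make nearby trials resemble each other. Here, however, both kinds of pair come from different rounds, and fresh randomisation gives them the same expected separation. Blind artefact rejection and the common reference also treat them alike. Each trial enters many pairs, but that dependence affects only the uncertainty, which should be calculated across the 30 participants. Noise weakens single-trial correlations, but it would do so equally in unlimited recordings of the same quality.

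The group figure is therefore essentially unbiased: it may fall above or below the limiting value by sampling error, and more data would narrow that scatter.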